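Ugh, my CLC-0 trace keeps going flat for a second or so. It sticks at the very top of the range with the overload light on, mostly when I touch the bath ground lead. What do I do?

The amplifier is saturating, most likely because of a loose bath ground connection, although static from your hand can also do it.

1. Nudge the lead with a plastic rod. If that triggers the overload, reseat the plug and resolder or replace the lead. If only your hand does it, ground yourself to the cage before reaching in.
2. Check that the reference electrode is submerged and any agar bridge is free of bubbles. Rechloride a patchy silver wire in bleach for 15 to 20 minutes, then rinse.
3. If it persists, fit the model cell. A clean trace points to the holder or electrodes, while continued overloads suggest the headstage or its cable.

Tape the lead down with some slack, and exclude the flat stretches and their recovery from analysis.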